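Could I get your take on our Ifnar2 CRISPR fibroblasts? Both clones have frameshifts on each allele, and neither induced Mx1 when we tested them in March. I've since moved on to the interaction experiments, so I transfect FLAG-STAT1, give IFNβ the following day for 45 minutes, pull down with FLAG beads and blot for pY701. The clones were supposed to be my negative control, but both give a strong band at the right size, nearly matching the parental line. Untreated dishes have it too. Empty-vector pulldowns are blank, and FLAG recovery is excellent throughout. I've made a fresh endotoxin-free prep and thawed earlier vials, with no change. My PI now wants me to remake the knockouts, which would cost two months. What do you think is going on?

Most likely, overexpressing STAT1 is driving receptor-independent phosphorylation, and the pulldown concentrates it. This needs no secreted type I interferon, so a cleaner prep wouldn't remove it. The band in untreated dishes means this isn't evidence that your knockouts respond to IFNβ, so I wouldn't remake them.

To convince your PI, give untransfected parental cells and both clones IFNβ or medium, then check endogenous pY701 at 30 minutes and Mx1 at six hours. Include IFNγ, which should still induce pY701. If the clones respond to IFNβ, resequence them and test IFNAR1 blockade.

Otherwise, titrate FLAG-STAT1 down five- to fiftyfold, with a Y701F control for antibody specificity. Look for a dose where pY701 over FLAG is high only in stimulated parental cells. If background persists, try stable or inducible expression near endogenous levels. Recheck your interactions under those conditions, since the bait has been phosphorylated even without IFN.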